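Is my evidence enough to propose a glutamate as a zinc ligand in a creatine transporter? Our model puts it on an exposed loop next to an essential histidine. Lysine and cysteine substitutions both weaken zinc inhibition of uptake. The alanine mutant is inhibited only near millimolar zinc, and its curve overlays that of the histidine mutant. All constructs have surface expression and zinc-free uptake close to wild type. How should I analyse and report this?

Most people would fit the curves, compare the mutants with wild type and propose the glutamate as a ligand. That is the right course here.

Trouble arises when alanine leaves inhibition unchanged and modest lysine or cysteine effects are used to save the prediction. Those substitutions can act from outside the native site, so that pattern calls for doubting the model, testing other residues and seeking structural evidence. Your alanine mutant loses high-affinity inhibition while remaining active, so your case does not depend on such a rescue.

1. Confirm the glutamate's position in models of the different conformations, noting its domain and exposure to water.

2. Present the surface expression and baseline uptake with the curves. They argue against a generally damaged transporter.

3. Make sure the titrations cover submicromolar to millimolar zinc, with wild type and the histidine mutant measured in parallel.

4. Compare a single-component fit against v/v0 = f/(1 + [Zn]/K1) + (1 − f)/(1 + [Zn]/K2). In this expression, v/v0 is uptake normalised to the zinc-free value, f is the fraction inhibited with the high-affinity IC50 K1, and K2 is the low-affinity IC50. Tabulate K1 and f wherever that first phase is resolved.

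5. Check any single-component curve against the background control. Such a curve can reflect complete inhibition through the site, but your alanine curve matches the histidine mutant, which indicates loss of the high-affinity effect.

6. Report that the glutamate is required for high-affinity zinc inhibition and is a probable ligand, consistent with the model. Include lysine and cysteine as accompanying observations. You need no further substitutions to make that proposal.

Keep the word "probable", because uptake does not measure coordination directly. Labs have had mixed results in mapping these sites by mutation, so check the distance if a zinc-bound structure becomes available.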